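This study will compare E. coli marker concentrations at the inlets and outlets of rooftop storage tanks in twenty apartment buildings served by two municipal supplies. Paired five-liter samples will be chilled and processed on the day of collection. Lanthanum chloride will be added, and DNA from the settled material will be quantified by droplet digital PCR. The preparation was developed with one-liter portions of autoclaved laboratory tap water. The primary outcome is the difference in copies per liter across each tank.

**Rationale.** Digital PCR counts only the DNA that reaches it, so it cannot compensate for failed concentration. Lanthanum flocculation may work in autoclaved tap water yet provide no enrichment in unautoclaved samples. The development results will therefore not be used as recovery estimates. Bicarbonate will be added because it substantially improves capture, probably by raising alkalinity. Adjustment of pH between 7 and 9 is not a substitute.

**Processing.** Each five-liter sample will first receive 8.4 g of sodium bicarbonate (20 mM). Once this has dissolved, 10 mL of 100 mM lanthanum chloride will be added (0.2 mM). After 20 minutes of mixing and 60 minutes of settling, the upper 4.5 liters will be removed and an aliquot retained. The floc phase will be homogenized before extraction.

**Validation.** Support for this procedure is limited and comes from one-liter samples. It will therefore be piloted at full volume in unautoclaved inlet and outlet water from both supplies, using replicate E. coli spikes at 0, 10 and 20 mM added bicarbonate.

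**Acceptance.** Target concentration (C) and volume (V) will be measured for both phases:

Efficiency (%) = 100 × C_floc × V_floc / (C_floc × V_floc + C_supernatant × V_supernatant)

The goal is more than 60%. A value near 10%, the fraction of volume retained, will count as failure regardless of visible flocs. Runs with a negative phase will be recorded as undetermined and repeated at 10⁶ to 10⁷ CFU per liter. Ultrafiltration will replace flocculation if capture remains poor.

**Estimation.** Overall recovery will be measured against a directly extracted spike for each water type, including at low concentrations. Field results will be divided by the matching recovery before paired differences are calculated. Nondetects will be reported as below the detection limit. Because capture depends on species, any additional target will require its own validation and correction factor.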